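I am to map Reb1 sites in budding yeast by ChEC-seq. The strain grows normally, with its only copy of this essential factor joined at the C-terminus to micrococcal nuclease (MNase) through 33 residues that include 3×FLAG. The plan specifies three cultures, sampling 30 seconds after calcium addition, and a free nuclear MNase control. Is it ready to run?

The obvious fear is that tagging cripples Reb1, but cells that depend on this copy grow normally.

What catches my eye is that I infer one event from another, binding from cutting. Real activity goes unrecorded when the reporting step fails. In mice with the usual pathway blocked, a labelled precursor can raise the coenzyme NAD+ without labelling it, probably because the labelled ring is swapped out on the way.

For my map to suffer that way, bound factor would have to be unable to bring MNase to DNA. That is probably why an eight-residue linker can silence a fusion. Mine, though, has 33 residues with the epitope in between, the arrangement established for such factors in this very organism.

So I'll run it as written and keep the linker, since trimming it need not tighten the cuts. I'll subtract the normalised control, call sites from the 30-second samples, and read any orientation at strong motif matches.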